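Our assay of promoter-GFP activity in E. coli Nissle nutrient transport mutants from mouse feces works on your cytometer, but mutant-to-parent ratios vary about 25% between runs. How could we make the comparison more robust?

I'd put the mutant and parent in the same tube, so that every ratio comes from cells with identical handling. Give each a constitutive marker, such as mCherry or a blue protein if you have a violet laser, and swap markers once to check for bias. Co-colonizing also cancels mouse variation. If competition or cross-feeding changes the phenotype, colonize separately and mix the samples just before processing.

The likeliest source of drift is sample handling, because nutrient promoters keep responding after collection and GFP needs oxygen to mature. Collect fresh pellets at the same hour and day after colonization, disperse in cold PBS with a translation inhibitor your strains are sensitive to, and filter at 40 microns. Allow a fixed aerobic maturation period, typically 30 to 60 minutes, checking once that the signal plateaus.

Next, standardize acquisition. Keep gains fixed, run calibration beads, gate on the constitutive marker and collect at least 10,000 bacteria, diluted enough to avoid coincident events. Subtract the median of a promoterless control in fecal suspension before taking ratios, since background shifts matter greatly for dim promoters. If the reporter is on a plasmid, a single chromosomal copy removes copy number variation, at some cost in brightness.

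To locate the noise quickly, run frozen aliquots of one mutant and parent preparation on three days. If those ratios vary, look at acquisition and gating. If they hold, process split pellets independently to separate handling from real differences between mice.

Finally, include both strains in every run, use about five or six mice per group across several cages, and analyze log ratios with run and cage accounted for. Some of that 25% is probably biological, and it is quite workable for twofold effects.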